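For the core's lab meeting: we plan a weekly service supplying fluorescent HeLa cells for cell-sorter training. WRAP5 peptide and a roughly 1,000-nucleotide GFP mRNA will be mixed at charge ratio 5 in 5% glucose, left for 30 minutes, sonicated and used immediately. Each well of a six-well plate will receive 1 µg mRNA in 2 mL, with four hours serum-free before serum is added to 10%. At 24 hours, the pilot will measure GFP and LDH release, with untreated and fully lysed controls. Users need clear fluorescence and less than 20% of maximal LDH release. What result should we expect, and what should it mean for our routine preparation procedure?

Your toxicity limit is easiest to judge from the dose. One microgram of RNA contains about 3 nmol of phosphate, so charge ratio 5 requires about 15 nmol of positive charge. Taking WRAP5 as carrying four or five charges, from my memory of its sequence, that is 3 to 4 nmol of peptide, or 1.5 to 2 µM in the well. Amphipathic peptides can damage membranes, but this is a modest concentration, with some bound to RNA, so extensive lysis seems unlikely.

The likeliest disappointment would be healthy but dim cells, because the particles enter without releasing enough translatable mRNA. WRAP5 is best known to me for siRNA delivery, and a longer cargo can bind more tightly. However, related amphipathic peptides deliver mRNA, a 1,000-nucleotide transcript is fairly short, and 1 µg is an ordinary six-well dose for readily transfected HeLa cells. Assuming a capped, polyadenylated transcript, 24 hours is also a good time to see GFP. For sorter training, a mixture of positive and negative cells is useful, so you do not need uniform delivery.

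Sonication could damage naked RNA, but yours follows 30 minutes of complexation, which should protect it. Mixing in glucose limits salt-driven aggregation, immediate use avoids storage problems, and the serum-free period allows uptake before serum can interfere. Serum contributes background LDH, which your untreated and lysed controls account for in the same medium. Because you add serum without replacing the medium, LDH released early is not washed away.

I would expect a distinguishable GFP-positive population with LDH release below 20% of maximum. The brightness prediction is an extrapolation, but your pilot measures it directly, and I see no risk that warrants changing the method first. Run it as planned and, if it meets both criteria, adopt the same fresh preparation each week.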